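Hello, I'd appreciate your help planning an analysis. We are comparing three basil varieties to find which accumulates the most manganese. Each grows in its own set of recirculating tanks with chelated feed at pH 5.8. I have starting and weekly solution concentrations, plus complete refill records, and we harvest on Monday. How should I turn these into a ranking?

Build the ranking from Monday's plants. Dry, weigh and assay roots, stems, young leaves and mature leaves separately, then total mass times manganese concentration for each tank.

Your solution records could misorder the varieties. Of the manganese removed, none to over half may be missing from the crop, even with your chelate and pH and with other nutrients reconciling. Don't presume it sits in roots. Basil's gap is uncertain, so compare tissue totals with depletion.

For tanks lacking tissue results, present depletion only as a maximum, with no blanket adjustment.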